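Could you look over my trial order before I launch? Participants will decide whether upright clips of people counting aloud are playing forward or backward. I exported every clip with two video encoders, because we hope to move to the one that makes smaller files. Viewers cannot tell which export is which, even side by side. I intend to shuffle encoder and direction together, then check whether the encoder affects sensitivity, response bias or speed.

Keep your shuffled order. Mixing conditions is a worry when an obvious feature, such as an upside-down face, offers a second way for a clip to look wrong. That feature may steer the answer and make changes between trials distracting, which is a reason to give it separate blocks. Your exports look alike, so participants have no visible category to link with "backward" and no noticeable change to adjust to.

Show each encoder equally often in each direction, use the same source footage for both, and take responses once playback stops.

Then work out two rates per participant and encoder. H is how often forward clips receive a "forward" answer, and F is how often backward clips do. Convert them with the inverse cumulative normal, z, to obtain d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.

Make paired comparisons of d′, c and mean log response time. Decide beforehand how large a change would matter, and adopt the smaller files if the confidence intervals fall inside those limits.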